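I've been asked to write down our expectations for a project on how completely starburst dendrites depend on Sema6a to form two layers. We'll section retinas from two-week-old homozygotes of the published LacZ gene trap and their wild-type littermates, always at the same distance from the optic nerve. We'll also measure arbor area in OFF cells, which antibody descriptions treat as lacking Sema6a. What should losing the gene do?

Anyone would ask about variation across the retina, but the fixed sampling distance covers that.

I'm less comfortable that the question concerns absence while the tool only interferes. Turning something down can leave enough to keep a response going. In speech experiments, software told to remove a speaker's vowel fluctuations can still play back about half, probably because its tracking is imperfect, and continued self-correction can then be misread as independent of hearing.

For us, the requested silence is the cassette, and the playback is probably message spliced around it. We would underestimate the layering defect and dismiss any OFF requirement.

I couldn't deduce which cells escape, but for this gene it is known. The trap, strong as its ON phenotype is, apparently retains enough function to spare OFF arbors, and gives only crossovers between layers. With true loss I should expect nearly fused layers, and juvenile OFF arbors a little over half their normal area.

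I'll propose a germline deletion, made from a floxed allele with Sox2-Cre, backcrossed and verified by western blot. About forty intercross pups should supply six nulls and six wild types, given normal viability. I'll also ask for tagged Sema6a to be imaged through whole OFF cells at several ages before we repeat that they lack it.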